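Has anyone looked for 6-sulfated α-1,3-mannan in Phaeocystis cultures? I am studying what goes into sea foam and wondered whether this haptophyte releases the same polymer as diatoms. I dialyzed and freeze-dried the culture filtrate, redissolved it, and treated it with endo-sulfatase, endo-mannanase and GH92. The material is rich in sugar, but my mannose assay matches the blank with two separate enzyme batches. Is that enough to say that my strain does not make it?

Purify the filtrate by anion exchange and repeat the test with a readout that sees mannose-6-sulfate. Until then, call your result inconclusive. Dialysis keeps the other polymers, and diatom exudate prepared without chromatography can block these enzymes altogether. Neither abundant sugar nor a second enzyme batch rules that out. The evidence is slim and the inhibitor unknown, so test whether Phaeocystis behaves similarly rather than assuming it.

Load around 200 mL of filtrate, or more if production may be low. A 1.35 M NaCl wash followed by 2.5 M elution is a starting point borrowed from diatoms. For your organism, save a series of salt steps, acid-hydrolyze a little of each, and desalt those rich in mannose.

Set up the digest in 10 mM MOPS (pH 7.5) plus 0.5 M NaCl and sea salts, which provide calcium. Supply all three enzymes at 0.01–0.1 mg/mL, and prepare a parallel tube with heat-killed enzymes.

This trio frees very little plain mannose, so your current assay could miss even a complete digestion. Either follow it with an exo-acting mannose-6-sulfate sulfatase or switch to a reducing-sugar assay such as PAHBAH. Fluorophore-assisted electrophoresis offers confirmation, as the sulfatase and mannanase should produce an oligosaccharide ladder that GH92 converts to sulfated monomer.

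To get an amount, deduct the heat-killed signal and compare with a curve of digested pure mannan. Measure how much of a known load survives your column, typically about four fifths. The concentration in culture is the eluate's mannan mass / (fraction recovered × volume of culture loaded). Preparative yield can badly underestimate it.

If you still see nothing, add the same dose of pure mannan to your purified material and to buffer, and digest both. A lower rise in your material means it needs more cleanup. Similar rises let you report "not detected," though your strain might still secrete mannans of another structure.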